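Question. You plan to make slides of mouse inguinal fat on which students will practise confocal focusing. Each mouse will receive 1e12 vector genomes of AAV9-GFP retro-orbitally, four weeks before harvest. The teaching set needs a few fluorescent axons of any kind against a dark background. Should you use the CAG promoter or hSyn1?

Model answer. Expression time is no concern, since four weeks is the standard wait.

A tool reputed to mark a whole population invites more thought, because whatever it skips gets overlooked. Soon after a mouse heart attack, for instance, a reporter of fibroblast activation leaves most activated cells dark, probably through delay. Likewise, hSyn1 can miss the fat's axons containing tyrosine hydroxylase or CGRP. Reports differ, so anyone studying those classes should check coverage and consider EF1α.

Such gaps mislead only when the labelled members must represent the rest. These slides need a few axons of any identity, and nothing will be inferred about the others.

Choose hSyn1, inject as planned, and keep the pieces of tissue that show clear fibres. It gives the dark background required, whereas CAG would bury thin axons among glowing adipocytes.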